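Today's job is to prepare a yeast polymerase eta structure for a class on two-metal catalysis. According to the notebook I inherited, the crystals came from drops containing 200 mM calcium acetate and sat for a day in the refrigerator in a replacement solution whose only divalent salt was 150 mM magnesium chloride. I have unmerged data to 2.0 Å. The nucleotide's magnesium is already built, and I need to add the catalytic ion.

I cannot copy the neighboring magnesium assignment, because the catalytic site may keep mostly calcium after the nucleotide site has switched. Even visible product would not prove exchange.

I'll try seven parts calcium to three parts magnesium, then refine that site's occupancies separately, keeping the total within one and the B-factors close to the ligands' values. I'll repeat with the ratio reversed and calculate an anomalous map to look for calcium. Support for such retention comes from a different polymerase, so my data must decide what the students see.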